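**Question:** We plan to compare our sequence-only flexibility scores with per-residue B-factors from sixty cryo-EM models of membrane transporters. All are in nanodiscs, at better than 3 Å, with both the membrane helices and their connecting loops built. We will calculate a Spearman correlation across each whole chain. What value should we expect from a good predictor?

**Best answer:** Each chain mixes two populations that are easy to tell apart. If such populations differ on average, merely labelling them produces a correlation.

Your membrane helices are obvious from sequence, and probably have lower B-factors than the loops. So I suspect you will get a respectable positive value even if your method only spots helices, which would make it look better than it is.

A good predictor is one that beats that shortcut. Give predicted helix a score of 1, strand 2 and coil 3, using sequence alone. Correlate this with each chain's B-factors, averaging tied ranks, and compare it with your method by a paired Wilcoxon signed-rank test. A higher median isn't enough. For small NMR structures, 0.6 is very good and 0.7 excellent, but get your own upper reference by scoring a structure-based simulation suited to membrane proteins.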